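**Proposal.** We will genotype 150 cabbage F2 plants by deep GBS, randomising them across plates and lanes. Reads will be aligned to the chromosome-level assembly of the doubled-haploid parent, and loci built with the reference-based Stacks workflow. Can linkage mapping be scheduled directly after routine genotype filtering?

**Review.** Confounding with sequencing batch is the familiar objection, and randomisation answers it. I also considered how loci are matched between plants, since anything silently lost there would thin the map. Deep GBS data can lose most shared tags in cstacks. Genome-free projects should therefore allow time to merge sample-labelled consensus sequences with ustacks at `-m 1`, filter by presence, and collapse tags at least 98% identical so that alleles don't become separate references.

Those problems require a catalogue built by clustering tags. Yours are matched by genomic position, without cstacks, on an assembly containing a single haplotype. No additional stage is needed, so schedule mapping straight after filtering.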